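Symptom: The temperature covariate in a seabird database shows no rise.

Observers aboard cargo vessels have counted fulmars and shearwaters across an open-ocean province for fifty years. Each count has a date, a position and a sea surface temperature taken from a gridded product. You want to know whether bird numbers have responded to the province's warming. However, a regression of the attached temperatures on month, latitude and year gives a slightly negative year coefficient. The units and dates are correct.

Possible cause: The vessels may have gradually moved into colder water. The resulting bias is roughly the spatial gradient multiplied by the drift in position. For illustration, eight degrees of longitude at 0.125°C per degree, spread over fifty years, contributes −0.02°C per year. That can erase the whole warming signal, and a latitude term cannot remove it.

Remedy: Work through each province separately. The slope comparison in step 3 matters most.

1. Build two datasets from one temperature product. One holds the cells and months with counts, binned and weighted as in the bird analysis. The other holds all cells and months. If much of the province is icebound or far from any route, narrow both the region and your claims.

2. Fit temperature = month effect + a × centered latitude + b × year + error to each.

3. Compare the two estimates of b and their intervals. Compare monthly means separately, because consistently cold routes can have the right trend, while routes with a matching seasonal cycle can have the wrong one.

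4. If the slopes differ, split each sampled temperature into its fixed long-term mean for that cell and calendar month, and the remaining anomaly. Refit both parts. Any trend in the fixed means comes entirely from sampling, while the anomaly trend estimates local warming. Plot longitude against year, even if bird numbers show no east-west pattern, and refit using only consistently visited cells.

5. If disagreement remains, report bird trends for the surveyed locations, and do not attribute them to regional warming without further evidence. The vessels may also have entered different bird communities.

Limits: The evidence for this problem is narrow, and route movement is a plausible cause that has not been isolated. Treat step 4 as a suggested way to investigate your own records.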